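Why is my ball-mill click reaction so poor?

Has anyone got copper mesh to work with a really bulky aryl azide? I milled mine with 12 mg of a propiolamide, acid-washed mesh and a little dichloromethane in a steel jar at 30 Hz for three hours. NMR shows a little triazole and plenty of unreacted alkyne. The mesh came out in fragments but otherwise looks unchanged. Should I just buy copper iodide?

Try one equivalent of sodium ascorbate and 6–8 h of milling first. People skip the reductant because the copper is already metal, but it can raise a hindered pair's early yield about threefold, and product can keep accumulating for hours afterwards. Your run may therefore show only a fraction of what mesh can do.

This rests on very few substrates, so compare jars with and without ascorbate by internal-standard NMR at 3, 6 and 8 h. Etched mesh is an encouraging sign. Check your azide's stability beforehand, and exclude residual sodium azide, which forms explosives with copper or dichloromethane.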